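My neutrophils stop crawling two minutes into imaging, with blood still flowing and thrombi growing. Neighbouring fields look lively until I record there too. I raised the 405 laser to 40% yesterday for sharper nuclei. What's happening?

This is almost certainly phototoxicity from the 405 laser. The cells stop only where you record, while their neighbours stay lively in the same blood. Violet light is damaging by itself, and a nuclear dye such as Hoechst adds to that by generating reactive oxygen species when excited. Thrombi can keep growing because fresh platelets are constantly arriving.

Go back to your previous power or lower, and start in an unexposed field, since the stalled cells may not recover. For the next run, I'd make these changes:

- Start around 1 to 5% power, although percentages vary between instruments. Nuclei only need to be clear enough for the tracker to find their centres.
- Take a frame every 10 to 20 seconds in a single plane, with short exposures and little or no averaging.
- Recover signal with more gain, 2 × 2 binning or a wider pinhole, depending on your system.
- Keep Hoechst, if that's your dye, around 0.5 to 1 µg/mL.
- Focus using transmitted light or a longer wavelength, and check that the laser is off between frames. Live preview can deliver more light than the recording itself.

To confirm it, record one fresh field at 40% and another at the reduced settings for five minutes each, and image a third only at the beginning and end. The first should stall while the others remain lively. Then try the gentle settings for a full recording and check that speed at the end matches that in a previously unexposed field, since slowing comes before arrest.

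If the cells still slow down, turn the 405 off altogether to see whether your other channels contribute, particularly if you use DiOC6. You can track with a far red CD66b antibody and take a single nuclear image at the end.

Leave the recordings made at 40% out of your migration analysis, including their first two minutes, and treat their thrombus measurements cautiously because strong illumination can also activate platelets.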